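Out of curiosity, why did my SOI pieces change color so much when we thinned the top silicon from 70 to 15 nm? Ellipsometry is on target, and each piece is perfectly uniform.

That's normal thin-film interference. With uniform pieces and ellipsometry on target, nothing is wrong.

Silicon this thin lets much of the visible light through, so reflections from its surface and from both sides of the buried oxide combine, strengthening some wavelengths and canceling others. Because silicon's refractive index is about 4, removing 55 nm shortens the round trip through it by roughly 440 nm. That's most of a visible wavelength, so quite different colors get reinforced. The thinner layer also absorbs less blue, letting the oxide underneath contribute more.

Even a few nanometers can visibly shift the shade, so a photo of your measured pieces under fixed lighting makes a handy reference for the next batch.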